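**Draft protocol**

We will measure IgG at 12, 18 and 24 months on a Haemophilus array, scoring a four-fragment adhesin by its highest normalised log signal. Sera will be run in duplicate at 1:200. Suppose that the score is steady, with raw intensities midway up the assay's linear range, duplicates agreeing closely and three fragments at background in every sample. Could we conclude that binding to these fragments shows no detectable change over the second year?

**Comments**

An unchanging maximum can be ambiguous, because it reports only the leading member of a group. On fragment arrays, a dominant region that has plateaued or saturated can conceal growing responses to the rest of the protein.

That requires other responses to be growing. In the outcome you describe, the other three fragments never leave background, so there is nothing underneath to conceal. The sole responder also has room to read higher or lower. Your conclusion would hold, and averaging would merely shrink any change in that fragment to a quarter of its size.

1. Keep the highest signal as the score.
2. Estimate the within-child change and its confidence interval as usual.
3. Report steady binding, confined to one fragment, between 12 and 24 months.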